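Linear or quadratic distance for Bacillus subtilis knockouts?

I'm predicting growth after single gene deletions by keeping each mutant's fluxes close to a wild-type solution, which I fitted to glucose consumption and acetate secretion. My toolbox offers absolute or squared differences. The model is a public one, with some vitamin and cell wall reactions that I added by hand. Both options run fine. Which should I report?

Best answer: I would replace both, because they share a hidden weighting. Multiply one of your cell wall equations by ten. It describes the same chemistry, yet changing its rate now costs a tenth as much in the linear version and a hundredth in the quadratic. That can be enough to flip an essentiality call.

Use MiMBl, which minimizes changes in metabolite turnover. Separate reversible steps into forward and backward fluxes, all nonnegative, and do likewise for your reference w. Let tₘ be the sum of coefficient × flux over everything producing internal metabolite m. Your factor of ten now drops out.

Minimize Σ(pₘ + nₘ) with tₘ(v) − pₘ + nₘ = tₘ(w) and pₘ, nₘ ≥ 0, keeping your mass balances, bounds and knockout constraints. Then fix that optimum and report the lowest and highest biomass flux it allows. Check that opposing fluxes aren't padding the turnovers.

Also try alternative references, because two exchange rates won't determine the interior of your network. The invariance is proven, but validation is thin, so compare against known Bacillus phenotypes.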